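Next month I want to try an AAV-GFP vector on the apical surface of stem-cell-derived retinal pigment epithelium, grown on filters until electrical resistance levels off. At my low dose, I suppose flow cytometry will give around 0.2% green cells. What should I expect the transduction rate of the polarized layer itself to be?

I should locate the green cells in confocal side views before expecting 0.2%. Sealed tonsil cultures given B cells carrying Epstein-Barr virus apically can have positives perched on top, so my layer's rate might be lower. Using nuclear and ZO-1 stains, I'll count cells sharing the junctional belt separately from those above it. Perched cells aren't automatically artifacts, since airway epithelia expel rhinovirus-infected cells. Neither effect need apply here. If my positives are integrated, I'll keep flow. Otherwise, I'll judge them against vector-free filters, earlier harvests and apical washes.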